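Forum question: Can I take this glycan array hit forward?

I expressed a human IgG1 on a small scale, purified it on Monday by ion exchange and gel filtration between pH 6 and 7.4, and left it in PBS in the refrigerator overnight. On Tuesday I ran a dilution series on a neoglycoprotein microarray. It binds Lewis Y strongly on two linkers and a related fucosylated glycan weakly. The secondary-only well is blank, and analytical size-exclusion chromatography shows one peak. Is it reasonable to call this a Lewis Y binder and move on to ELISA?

Best answer: Yes, read the array as you normally would and set up the ELISA.

There is a circumstance in which I would hesitate. IgG that has been frozen in plain buffer, or exposed to strong acid during Protein A elution, can acquire binding that it never had, probably by aggregating or partly unfolding. The resulting spots can look selective, and the size-exclusion trace can still look normal. Such samples need their quality judged on the array itself, using spots known to attract damaged antibody.

Your preparation went from the columns to the refrigerator to the slide, close to neutral pH throughout. It met neither stress, so there is no reason to remake it or to run a series of deliberately damaged controls.

Subtract background, check that the signal titrates, and rank the glycans at a concentration below saturation. Binding on both linkers, with weaker binding to a structural relative, is what you would expect of real recognition. Report Lewis Y as the best ligand among those printed, and use the ELISA as your independent confirmation.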